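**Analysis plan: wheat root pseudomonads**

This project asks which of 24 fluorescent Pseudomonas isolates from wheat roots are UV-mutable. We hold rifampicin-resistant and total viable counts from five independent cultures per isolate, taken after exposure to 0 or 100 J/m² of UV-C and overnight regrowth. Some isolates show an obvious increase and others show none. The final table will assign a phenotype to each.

Clear positives will stand. Negatives will remain inconclusive, with no inference about polymerases, because heavy killing at 100 J/m² may conceal even strong induction. We will retest those isolates at 0, 2, 5, 10, 20 and 100 J/m², measuring survival immediately in suspension. Induction will be the median resistant fraction at each dose divided by the unirradiated median. As evidence for this range is limited, we will extend it downward wherever the lowest dose responds most or kills heavily. "Not detected" will require a negative series that includes low doses with good survival.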